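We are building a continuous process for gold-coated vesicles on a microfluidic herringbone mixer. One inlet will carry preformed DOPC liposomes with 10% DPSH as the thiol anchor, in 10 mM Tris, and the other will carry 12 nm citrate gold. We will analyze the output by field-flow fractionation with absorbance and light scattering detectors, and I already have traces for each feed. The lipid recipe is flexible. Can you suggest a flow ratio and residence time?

Both of your feeds are negatively charged, the gold from citrate and the vesicles from the phosphate in DPSH. A chip blends the streams quickly, but at this ionic strength the surfaces will still repel before Au–S bonds form. Flow adjustments are unlikely to rescue that.

Change the lipid feed first. Use 65:25:10 DOPC:DOTAP:DPSH by mass, and check in Tris that the cationic DOTAP has taken the zeta potential well above zero.

Next, make a reference in a vial by stirring 100 µL of 3 mg/mL liposomes into 220 µL of colloid at around 1 mM gold atoms. Give it two hours at room temperature. Start the chip at the same 1:2.2 ratio and stir the collected output equally long. These are batch conditions, so test shorter times against the reference, and raise the gold fraction only while aggregates remain absent.

On fractionation, gold absorbance should travel with the vesicles after you subtract their scattering. Check recovery, because positive vesicles can stick to the channel membrane. Run a DPSH-free control too, since DOTAP alone can produce co-elution.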